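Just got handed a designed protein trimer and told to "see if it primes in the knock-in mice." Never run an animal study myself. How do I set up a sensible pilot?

I would run a single-dose adoptive transfer pilot and read out germinal centers (GCs) at about day 10. This assumes the mice carry a knock-in BCR that your trimer targets, so confirm the genotype first. Also check that the animal protocol covers you and these procedures, and arrange training and an experienced partner.

Before using mice, confirm that the protein is trimeric by size exclusion, binds the knock-in antibody, and has low endotoxin, ideally under 1 EU per dose.

Use five sex-matched mice per group, aged 8 to 12 weeks, with treatments mixed across cages. Compare your trimer, an epitope-knockout version and adjuvant alone, adding a known priming immunogen if one exists. A day before immunizing, transfer CD45.2 knock-in B cells intravenously into CD45.1 hosts. Around 100,000 antigen-binding cells makes a permissive first test. Only a small fraction engraft, so measure that in two spare mice. If the line already has rare precursors, as some heavy-chain-only models do, immunize it directly.

Take a baseline bleed, then give 10 µg of trimer with a saponin adjuvant or your lab's established alternative, subcutaneously as 50 µL on each side of the tail base. For an HIV Env apex trimer in Sigma adjuvant, inject intraperitoneally instead (200 µL, half of it adjuvant) and read out the spleen. That formulation can barely prime rare precursors intramuscularly, possibly because the trimer loses its structure, so use that route only as an extra group, even when matching an mRNA arm. Other formulations may work intramuscularly, so pilot both routes if you need to know.

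At harvest, collect inguinal nodes, spleen and serum. Stain for viability, B220, CD38, GL7, Fas, both CD45 alleles, trimer in two colors and the knockout probe. Rehearse the dissection and panel on a spare mouse.

Define success beforehand as more epitope-specific donor GC cells with your trimer than with either negative control, in both number and frequency. Serum titers may still be weak this early, even when priming works.

If host GCs form but donor cells stay out, suspect poor engraftment, low affinity or the route, and try more cells, nanoparticle display or intraperitoneal injection. If there are hardly any GCs, check the formulation and injection. If it works, repeat near one precursor per million B cells, which is a more realistic challenge.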